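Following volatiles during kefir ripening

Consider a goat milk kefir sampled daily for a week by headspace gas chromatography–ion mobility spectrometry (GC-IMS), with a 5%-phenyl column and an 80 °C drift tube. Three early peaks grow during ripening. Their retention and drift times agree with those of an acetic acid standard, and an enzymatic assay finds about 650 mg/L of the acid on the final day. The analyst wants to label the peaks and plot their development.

An assay establishes that acetic acid is present, but IMS can miss it in fermented dairy even at 700 mg/L. Moreover, on some setups ethyl acetate imitates two of the acid's peaks and diacetyl a third. Kefir can contain both, so simple matching may turn two aroma compounds into a false acid curve. Other instruments resolve all three on this column type. The evidence is limited and mixed, so examine your own system as follows.

First, run acetic acid, ethyl acetate, diacetyl and ethanol individually before assigning monomers, dimers or trimers. Abundant ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

Second, and most importantly, test detectability in the matrix. Measure a similar cultured milk with little yeast activity and at least as much assayed acid, or spike the kefir with acid at matched pH. Peaks that fail to appear or grow are unlikely to be the acid. Sensitive instruments or more acidic products may give a real response.

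Third, if the test fails, tentatively relabel only peaks matching your ethyl acetate or diacetyl standards. State the overlap and plot acetic acid from the enzymatic assay.

Fourth, seek GC-MS confirmation. Scanning only above m/z 47 to avoid ethanol loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

Fifth, if peaks overlap and the hardware permits, measure 50 ppm acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, sometimes from one acid peak onto another, so cover the whole range and watch for a mixed dimer. Choose the lowest temperature that separates them, perhaps near 120 °C, because heating adds noise and may not improve sensitivity. Alternatively, a polar column should resolve the acid from both compounds.

Finally, repeat the standards at the working temperature and verify separation in an ethanol-rich kefir, examining ethyl acetate separately.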